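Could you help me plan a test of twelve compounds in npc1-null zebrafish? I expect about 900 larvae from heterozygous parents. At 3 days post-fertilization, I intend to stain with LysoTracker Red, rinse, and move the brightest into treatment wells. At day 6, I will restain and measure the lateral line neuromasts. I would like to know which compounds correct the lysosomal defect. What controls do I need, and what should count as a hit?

Your hits will depend most on which fish enter the wells. Just after staining, siblings nearly match mutants in brightness, and any that you plate will look like rescued mutants on day 6.

1. Stain for an hour at 1 µM in darkness, alongside known wild types, and rinse three times.
2. **Allow two hours in dye-free egg water before selecting**, dark at 28.5°C. Mutants keep their signal while siblings lose theirs.
3. When the wild types have faded, plate only larvae whose olfactory placodes are still bright. Budget for roughly 225. Support for this interval is slim, so genotype some bright and dim fish first.
4. Include vehicle-treated mutants, wild types, and mutants given 2.5 mM 2-hydroxypropyl-β-cyclodextrin for three days as a positive control.
5. On day 6, expect untreated mutant neuromasts to be roughly one and a half times as bright as normal. Count a shift toward wild-type levels as a hit only after genotyping the responders.

Neuromasts touch the water directly, so a hit does not establish any benefit to the liver or to survival.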